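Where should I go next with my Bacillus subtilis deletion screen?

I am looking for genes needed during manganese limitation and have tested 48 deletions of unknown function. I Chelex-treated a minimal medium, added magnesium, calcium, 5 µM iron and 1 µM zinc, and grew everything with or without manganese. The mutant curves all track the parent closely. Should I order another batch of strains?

Retest these first, because your iron may be concealing defects. Even 1 µM can rescue a mutant that struggles with little manganese.

Leave out manganese, iron and zinc from both the overnight culture and the assay. Dilute 1:100 into that base alone, with each metal singly at 1 µM, and with all three. Follow up mutants that trail the parent before the plateau and catch up with manganese, including any that iron also restores. Then confirm manganese specificity by checking whether each deletion hurts more in a manganese-importer mutant, relative to that background.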